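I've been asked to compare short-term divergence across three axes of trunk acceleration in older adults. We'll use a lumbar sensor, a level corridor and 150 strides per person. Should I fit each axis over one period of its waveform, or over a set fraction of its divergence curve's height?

The first choice presets a range without measuring where each candidate responds, and anything responding elsewhere gets misjudged. Bacterial mutants can seem to have lost indole's protection against antibiotics when they merely need a different dose. Only the whole dose curve reveals it.

My preset is the period. It might include plateau on one axis, lowering its slope, and truncate another's rise.

Period fails for treadmill force plates: rapid divergence lasts about 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior, which repeats every step. For trunk acceleration I can only suspect this, so I'll plot each curve until it levels. Provided no long, slow rise dominates, I'll go by height, fitting from 10% to 90% of the climb and inspecting every fit.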